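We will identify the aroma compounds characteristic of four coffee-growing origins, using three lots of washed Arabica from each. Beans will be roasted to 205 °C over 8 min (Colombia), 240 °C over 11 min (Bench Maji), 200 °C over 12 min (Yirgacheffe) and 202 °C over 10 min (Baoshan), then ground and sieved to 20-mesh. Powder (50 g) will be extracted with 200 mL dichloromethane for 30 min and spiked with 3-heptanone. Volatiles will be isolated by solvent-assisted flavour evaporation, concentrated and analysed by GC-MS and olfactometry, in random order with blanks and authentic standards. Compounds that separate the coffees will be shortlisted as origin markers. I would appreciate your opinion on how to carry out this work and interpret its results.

Let's start with the roaster, because it makes most of the compounds we will measure. Each origin has its own profile, so origin and roast are completely confounded. Would the difference be large enough to matter? Bench Maji finishes 35–40 °C above the others, which, if these are comparable bean temperatures, spans light to dark roasting. We would expect more guaiacols, other phenols and pyridine, with less of several acids and delicate floral notes. Such shifts can be severalfold, matching or exceeding origin differences among washed Arabicas. Even the other three range from 8 to 12 minutes, enough to alter pyrazines and furans. Three lots per origin simply repeat the confounding.

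Roasting also carries through to grinding and extraction. Darker beans are more brittle and porous, so the same sieve can pass more fines, which release volatiles more readily. They have also lost more mass, so 50 g represents more green coffee. These effects are probably smaller, but they follow the same bias.

Then we have the solvent and standard. Blanks will reveal dichloromethane impurities, and gentle distillation limits new heat-made products. However, 3-heptanone added after extraction cannot correct extraction losses, and it will not track reactive thiols or very volatile aldehydes during concentration. We should add it at the start, work promptly, and use labelled standards for key odorants. That improves quantification but cannot separate roast from origin.

As planned, we will probably separate the coffees, with Bench Maji standing furthest apart largely because of its roast. We could only call those compounds features of each origin-and-roast combination. To find origin markers, we should roast every lot under one common profile, checking colour and mass loss, or better, roast every lot to the same two or three levels. We then shortlist only compounds whose origin differences persist across lots and roasts, and confirm them in new lots.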